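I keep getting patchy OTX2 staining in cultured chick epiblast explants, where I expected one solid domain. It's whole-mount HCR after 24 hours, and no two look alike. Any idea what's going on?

Most likely the patchiness is real, because the explants differ in what they contain and how they fold. OTX2 is broad in early epiblast, but its maintenance depends on position and signals from underlying tissue, so isolated pieces can keep it in islands. Cut the same region at one tightly defined stage, and be consistent about removing the lower layer.

Folding or uneven spreading can also break up a single domain. Embedding the pieces flat in collagen helps keep their shape. If yours are whole anterior pieces on the vitelline membrane with the node and streak cut out, the two halves can fold separately and split the domain, so push the cut edges together and confine each piece with a close ring of small burns in the membrane. Less likely are dying cells or poor probe access in thick regions.

The quickest check is a confocal stack of your existing samples with DAPI. Signal that joins up across planes means folding, while healthy negative cells beside positive ones in the same plane suggest real differences in identity. Fragmented nuclei point to death, so handle the tissue more gently and shorten any enzyme treatment. Signal confined to the surface suggests poor access, so increase permeabilisation.

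Next time, add SOX2 and a non-neural marker such as DLX5, put an intact embryo in the same tube, and fix a few pieces straight after cutting to see what you started with. Use far red for OTX2, since yolk autofluorescence can mimic patches. If healthy, matched pieces still vary, try leaving the lower layer attached, and score the fraction of each explant that is positive.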